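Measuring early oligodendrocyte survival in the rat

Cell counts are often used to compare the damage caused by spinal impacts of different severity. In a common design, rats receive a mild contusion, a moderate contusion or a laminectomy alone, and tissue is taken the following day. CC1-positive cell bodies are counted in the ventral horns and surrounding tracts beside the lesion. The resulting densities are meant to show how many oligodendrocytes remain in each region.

Require a SOX10-positive nucleus before counting any CC1-positive ventral horn cell as an oligodendrocyte. In mice, nearby grey matter neurons can stain with CC1 a day after contusion, although sham grey matter and injured tracts still label reliably. Counting those neurons would exaggerate survival and could conceal real loss.

Whether rats behave likewise is not established. Find out by comparing CC1 and NeuN overlap in injured and laminectomy animals, since controls alone cannot expose a change caused by injury. Tally the regions separately, and without additional markers, report oligodendrocyte survival for white matter only.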